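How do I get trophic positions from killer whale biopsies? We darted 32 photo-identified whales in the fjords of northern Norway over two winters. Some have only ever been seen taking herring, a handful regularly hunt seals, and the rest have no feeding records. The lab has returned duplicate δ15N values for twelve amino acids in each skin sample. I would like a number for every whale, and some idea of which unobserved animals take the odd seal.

Best answer: Use proline and phenylalanine, with TP = 1 + (Pro − Phe − 3.1)/4.5. The familiar glutamic acid equation puts killer whales about two levels too low, because Glu − Phe widens less per trophic step than it assumes.

Proline gives plausible values in Norwegian killer whale skin, but results from other labs are mixed and it can misrank species. Start, therefore, with your whales of known diet. Drop peaks small enough that duplicates diverge, then compare each estimate with one plus the diet-weighted mean TP of the prey. If they miss badly, don't rely on the formula. If they agree, apply it to the rest, comparing animals only within this population and tissue. Absolute uncertainty is around 1.5 levels, although much of it is shared among your whales.

The odd seal won't show reliably in TP, and threonine is no dependable substitute in skin. Cluster the untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values using Euclidean distance and complete linkage, then label the clusters from your known feeders. Expect some misassignments, and remember that winter biopsies may miss summer hunting.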